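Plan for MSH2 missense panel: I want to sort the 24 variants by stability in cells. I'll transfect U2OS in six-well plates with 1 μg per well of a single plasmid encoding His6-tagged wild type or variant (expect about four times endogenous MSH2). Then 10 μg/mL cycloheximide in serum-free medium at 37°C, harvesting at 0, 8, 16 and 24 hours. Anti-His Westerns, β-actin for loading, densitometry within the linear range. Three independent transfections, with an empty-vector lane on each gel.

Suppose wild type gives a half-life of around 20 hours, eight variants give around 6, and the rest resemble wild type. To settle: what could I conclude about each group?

At four times endogenous levels, some tagged MSH2 may lack MSH6 or MSH3 partners. Could degradation of that excess explain the short half-lives? Wild type faces the same shortage and still lasts about 20 hours, so unpaired protein cannot be disappearing rapidly as a rule. This also fits MSH2 being the partner that stabilises the other two. Expression level might shift the absolute half-lives, but a shared, modest excess would not single out eight variants.

The gap is easy to resolve. At 8 hours, about 76% of wild type should remain against 40% of a fast variant, and at 24 hours, about 44% against 6%. Three transfections with linear densitometry should separate these comfortably.

I can conclude that the eight variants are destabilised in cells, turning over roughly three times faster than wild type, consistent with folding defects that prompt degradation. The other sixteen have approximately wild-type stability in this assay, although that does not establish that they function in repair. The panel sorts into eight unstable and sixteen stable variants.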